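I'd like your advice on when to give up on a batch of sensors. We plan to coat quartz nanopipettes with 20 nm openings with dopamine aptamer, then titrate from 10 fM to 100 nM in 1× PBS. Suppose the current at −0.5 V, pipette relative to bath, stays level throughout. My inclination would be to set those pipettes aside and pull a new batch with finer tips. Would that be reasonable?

Yes, replace them. The deciding detail is the 20 nm opening, a width at which the dopamine response disappears.

If your tips were about 10 nm across, I would ask you to keep them until you had looked at positive bias. At that size, dopamine reduces the current on the low-current branch, and a level trace at −0.5 V can come from a perfectly good sensor. With your wider tips, changing polarity will not recover a signal, so another titration would only use up time and standards.

Here is what I would do:

1. Adjust the puller to give openings of about 10 nm, which suit an aptamer layer about 5 nm thick.
2. Coat the new tips, along with a scrambled-sequence control.
3. Record sweeps between −0.5 and +0.5 V in repeated blanks and your planned standards.
4. Calibrate the fractional change at +0.5 V, expecting a decline of around 10% by about 1 nM.

Since you haven't coated the wide batch yet, save the aptamer and pull the finer tips now.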